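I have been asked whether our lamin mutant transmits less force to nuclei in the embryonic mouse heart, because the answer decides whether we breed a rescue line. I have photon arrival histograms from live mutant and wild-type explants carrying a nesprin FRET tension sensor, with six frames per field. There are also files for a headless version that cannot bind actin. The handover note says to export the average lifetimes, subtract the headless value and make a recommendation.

That subtraction assumes the headless protein reads like an unloaded sensor. Tension lowers FRET and lengthens donor lifetime, so truncated controls usually read shorter, in embryos too. But the order can reverse for nesprin-2G and NEMP1 sensors in mouse embryos. The evidence comes from one laboratory and the cause is unproven, so I have no correction to borrow. I could calculate negative tension from a working sensor unless I check our baseline.

First I need sound lifetimes, since the exported averages probably include fast autofluorescence.

1. I will fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. One exponential will do if a second is unsupported.
2. I will pool each envelope's photons across frames, fix τauto and the response at the field's values, and fit A, B and τsignal. Only τsignal goes forward.
3. Late background inflates lifetimes, so I will scan the window's end point and trim with one automatic goodness-of-fit rule.

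Then come the checks that decide what those numbers mean.

4. I need a donor-only construct, which should read longest. It gives E = 1 − τ(sensor)/τ(donor-only), but leaves zero force unknown.
5. I will confirm that headless protein localises like the sensor, then compare means. Equal spreads would not imply failure.
6. I will check that headless lifetimes hold steady across regions and genotypes. A shift shared with the sensor suggests an artefact.
7. I will request Rho-kinase inhibition, which should shorten the sensor's lifetime against vehicle, and stretch, testing both mean and variance.

Headless becomes my baseline only if it is correctly localised, stable and shorter, and relaxation moves the sensor at least partway towards it. Either way, my breeding recommendation will rest on the same force-responsive sensor compared between genotypes, with embryos as replicates and no piconewton claims.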